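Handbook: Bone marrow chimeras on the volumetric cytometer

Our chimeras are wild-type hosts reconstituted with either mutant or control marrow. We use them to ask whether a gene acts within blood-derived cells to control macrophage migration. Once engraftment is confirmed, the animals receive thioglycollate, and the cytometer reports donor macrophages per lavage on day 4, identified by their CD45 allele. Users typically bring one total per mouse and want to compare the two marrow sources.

1. Treat matching totals as undecided. Slow arrival might be balanced by slow departure. That mechanism is unconfirmed, but precise counting cannot exclude it.
2. Verify that lipopolysaccharide (LPS) clearly reduces recovery in control chimeras, since transplantation could change the response.
3. Split each marrow group randomly on day 4 between intraperitoneal PBS and LPS (1.25 µg in 250 µL). Count live donor macrophages after four hours, so that the contrast mainly reflects loss.
4. Model log counts with marrow, treatment, and their interaction. The exponentiated interaction, Q, divides mutant LPS/PBS retention by control retention. Greater retention suggests hindered exit.
5. Put LPS-unexposed donor macrophages into 18-hour transwells whatever the cytometer shows, because clotting, sticking, and dying also remove cells from lavage. Compare marrow groups with and without 10 ng/mL MCP-1 separately, as normalization can obscure poor basal motility.
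6. Require both assays for a verdict. A change needs Q's interval to exclude 1 with matching transwells, and normality needs both assays' intervals inside preset equivalence margins. Log other results as inconclusive or assay-specific.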